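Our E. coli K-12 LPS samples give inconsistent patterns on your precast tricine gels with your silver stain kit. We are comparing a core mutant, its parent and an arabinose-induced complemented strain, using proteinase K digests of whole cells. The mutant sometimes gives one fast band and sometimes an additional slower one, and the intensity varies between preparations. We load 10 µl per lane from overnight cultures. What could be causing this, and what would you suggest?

The likeliest cause is variation in sample preparation, since 10 µl from different overnight cultures contains different amounts of material. Heavy loading can reveal minor LPS species and leave protein incompletely digested. K-12 lacks O antigen, so expect a fast band, with the core mutant usually running ahead of the parent.

1. Standardise the input first. Harvest at the same growth stage, pellet the equivalent of 1 ml at OD600 1.0, wash in PBS, and resuspend in 100 µl of SDS sample buffer. Try loading 1, 2.5 and 5 µl.
2. Ensure complete digestion, because residual protein also stains. Boil for 10 minutes, cool, add proteinase K to 0.5 mg/ml, and incubate at 60°C for two hours. Reheat before loading to disperse aggregates.
3. Check the culture if the extra band matches the parent. Core mutants can be overgrown by contaminants or suppressors, so use fresh, PCR-verified colonies.
4. Check the medium if the mutation affects sugar precursor supply, as in pgm. Added sugars might partly restore the core, though whether arabinose does so in K-12 is uncertain. Run the empty-vector mutant grown with and without arabinose. If arabinose alone brings up the slower band, credit the complementing gene only with restoration beyond that.

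To distinguish these, run an affected sample diluted and redigested, beside the parent and a proteinase K blank. A band lost on redigestion is protein. One that persists across independent colonies is probably a real LPS form, which you can confirm after hot phenol extraction.

For comparable intensity, stain all three strains on one gel, with fresh periodate oxidation and a fixed development time. Keep arabinose identical across the strains you compare too. If repeat loadings of one sample still differ, send us the gel images and lot numbers.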